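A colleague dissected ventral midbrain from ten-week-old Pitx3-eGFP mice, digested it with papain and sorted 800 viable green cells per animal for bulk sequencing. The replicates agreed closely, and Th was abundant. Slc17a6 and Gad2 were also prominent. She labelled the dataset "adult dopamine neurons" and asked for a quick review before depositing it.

A sorted library reflects which cells carry the label and which survive preparation. Here the label includes neurons with little Slc6a3 (Dat), around half of them non-dopaminergic. Although they make up only about a tenth of labelled cells in place, Dat-low neurons can outnumber the rest after isolation. They could supply much of her Slc17a6 and Gad2, and replicates would agree because they share the bias.

She should rename these data "Pitx3-expressing neurons". For a classical dopamine profile, she should sort again, requiring a Dat-Cre-driven red reporter as well as GFP, and disclose the exclusion of Th-positive, Dat-low cells.

Aliquots from both sorting schemes need single-cell inspection for Th-negative cells with Nxph4 and Slc17a6, or Gad2 and Slc32a1. Bulk reads cannot settle this, because some Th-positive neurons express those genes too.

Since little is known about how the distortion varies, she should also count GFP, TH and Slc6a3 in ten-week-old sections, covering the midline. Calculating [s/(1−s)]/[t/(1−t)] from each group's sorted proportion s and tissue proportion t will show how strongly her preparation favours it.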